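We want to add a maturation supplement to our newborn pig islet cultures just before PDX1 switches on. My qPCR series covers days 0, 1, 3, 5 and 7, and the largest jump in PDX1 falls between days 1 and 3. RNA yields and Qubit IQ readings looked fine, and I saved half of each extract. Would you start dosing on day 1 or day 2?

Measure the RNA integrity number (RIN) of your saved extracts by electrophoresis before choosing either day. Assume the first two harvests are degraded, around RIN 2 to 3, until proven otherwise. Such RNA can earn a decent IQ yet amplify late, so your jump may simply mark the disappearance of RNase-rich acinar cells.

Drop samples below RIN 5 and schedule dosing from those with comparable values, preferably 7 upward. If only day 3 onward survives, the onset remains unknown. Evidence about IQ is slim, so compare it with RIN and reference Ct across good and bad extracts before relying on it.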